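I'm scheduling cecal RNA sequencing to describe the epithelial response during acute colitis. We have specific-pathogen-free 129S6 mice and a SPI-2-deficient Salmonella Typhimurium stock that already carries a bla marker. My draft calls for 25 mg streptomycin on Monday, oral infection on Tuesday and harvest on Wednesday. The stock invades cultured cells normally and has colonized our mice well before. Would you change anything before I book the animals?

Streptomycin is the standard preparation, but it can leave SPI-2-mutant infections barely inflamed at 24 hours despite good colonization and working SPI-1. You could end up sequencing nearly quiet tissue.

Check your stock's ampicillin resistance, then on Monday gavage 20 mg ampicillin sodium salt in 50 µL sterile water instead. Infect 24 hours afterward with 5 × 10^7 CFU. Wednesday's fecal lipocalin-2 may be about two orders of magnitude higher. Few colonies have been examined, so first confirm in several mice that it comfortably exceeds 200 ng/g and that histology agrees.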